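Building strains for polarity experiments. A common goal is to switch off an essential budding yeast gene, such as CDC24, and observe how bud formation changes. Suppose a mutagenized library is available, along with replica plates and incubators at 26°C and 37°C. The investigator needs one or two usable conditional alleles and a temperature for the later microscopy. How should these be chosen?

Conditional alleles emerge from comparing replicas at two temperatures, so a screen finds only mutants that fail at the one tested. Hotter need not mean stricter. In boi1Δ boi2Δ yeast, some plasmid-borne, full-length BOI1 mutants grow at 26°C, fail at 35°C and grow quite well at 37°C; these require 35°C.

That behavior is not established for other genes, and 37°C remains a reasonable start when any usable allele will do. Screen CDC24 at 26°C and 37°C, then perform the microscopy at a temperature where the chosen allele has been seen to fail.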